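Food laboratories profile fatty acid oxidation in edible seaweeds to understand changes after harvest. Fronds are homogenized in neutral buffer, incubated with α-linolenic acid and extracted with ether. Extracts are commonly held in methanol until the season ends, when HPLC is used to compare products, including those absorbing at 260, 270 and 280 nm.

Triene-containing extracts may still hold a reactive epoxide. The 15,16-epoxytriene of α-linolenic acid apparently survives a 30-minute neutral incubation and extraction, far outlasting leukotriene A4. Mere storage in methanol then generates two 9-methoxy-16-hydroxy artifacts in equal amounts, so older samples may seem biologically different. Analyze promptly, or use dry acetonitrile at −80°C under argon. Keep a methanol portion too, and check by GC/MS whether the pair develops there alone. Survival is inferred from a single enzyme system and this storage is untested, so compare fresh and stored seaweed extracts.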